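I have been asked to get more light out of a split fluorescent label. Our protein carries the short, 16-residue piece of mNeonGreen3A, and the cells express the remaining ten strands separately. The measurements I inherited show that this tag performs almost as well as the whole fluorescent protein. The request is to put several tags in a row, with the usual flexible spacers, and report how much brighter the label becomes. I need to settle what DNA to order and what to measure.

My instinct is to paste in the same strand four times, but with this strand I should expect only about a third more light. The copies probably cling to one another, leaving few available to the large fragment. Spacers and extra partner do not cure that, so the repeat itself needs changing.

First, I will model the array alone to find hydrophobic contacts, then inspect the assembled barrel for residues I can spare. The last aspartate and two methionines do little for the fold, and those methionines join the predicted cluster.

Next comes the essential edit. I will cut those three residues from every copy, leaving positions 1–13. I will then make versions with one or two aspartates appended, hoping that like charges keep neighbors apart, and try each with phenylalanine or the more polar tyrosine at position 12. I will retain the five-residue glycine-serine spacers.

Unfused arrays are dim, so each needs a folded carrier, such as H2B or trimmed SUMO. If synthesis fails, I can double the repeats by successive BglII/BamHI ligations, whose junction supplies glycine and serine within the spacer.

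I must pick the winner as an array, alongside the native array, because a lone tag has no neighboring repeat to stick to. I will express a reference fluorophore from the tag's transcript and another marker with the large fragment, using four times as much large-fragment plasmid and keeping total DNA fixed.

For marker-positive cells, I will calculate B = median(split signal/reference signal), then gain = B(n)/B(1). A damaged single tag would flatter that ratio, so I also need B for intact protein. A little over twofold at four copies would be a good outcome.

Finally, I will confirm that the emission spectrum is unchanged and inspect high expressers for aggregates. The sticking explanation comes from a moderately confident prediction, so I cannot assume that each edit helps.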